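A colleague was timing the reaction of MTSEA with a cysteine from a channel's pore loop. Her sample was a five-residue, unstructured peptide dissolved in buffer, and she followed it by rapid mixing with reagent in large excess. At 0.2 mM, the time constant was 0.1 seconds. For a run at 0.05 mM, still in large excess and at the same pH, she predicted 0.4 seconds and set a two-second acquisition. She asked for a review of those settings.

Modification time scales inversely with reagent concentration as long as the bimolecular reaction is the limiting step. Within an intact pore, slow exposure of the cysteine can apparently take over at millimolar concentrations, giving the time constant a floor. Her cysteine is on a short, unstructured peptide, with no pore to hold the reagent and no fold to hide the thiol. The usual τ = 1/(kC) therefore applies. Fourfold dilution gives 0.4 seconds, and two seconds covers five time constants. She can run it as planned.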